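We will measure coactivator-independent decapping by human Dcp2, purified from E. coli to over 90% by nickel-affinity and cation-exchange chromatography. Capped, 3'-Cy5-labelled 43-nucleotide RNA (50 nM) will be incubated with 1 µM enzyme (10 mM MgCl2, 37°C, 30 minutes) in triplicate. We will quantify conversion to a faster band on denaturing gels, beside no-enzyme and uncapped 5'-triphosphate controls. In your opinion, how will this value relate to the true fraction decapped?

The value should closely match the true fraction decapped. Dcp2 removes m7GDP and leaves a 5'-monophosphate RNA, a shift that a suitable denaturing gel resolves at 43 nucleotides. Both species retain one Cy5, so product divided by product plus substrate gives the molar fraction.

A contaminating E. coli nuclease could also generate faster RNA, but it would have to cut right beside the cap to mimic this product. Trimming from the 3' end would remove the label, while internal cuts would give shorter fragments or a smear. Your triphosphate control marks approximately where decapped RNA runs, and the no-enzyme lane reveals any initially uncapped material to correct for.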